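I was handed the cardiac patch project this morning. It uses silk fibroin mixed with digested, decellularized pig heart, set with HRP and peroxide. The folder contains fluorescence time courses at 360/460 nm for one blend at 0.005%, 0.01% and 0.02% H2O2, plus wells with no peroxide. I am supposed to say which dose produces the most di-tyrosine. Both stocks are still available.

My first instinct is to subtract the zero-peroxide wells, but that assumes peroxide leaves the background alone. With HRP present, ECM can lose fluorescence for about ten minutes, and higher doses take more away. My error would grow with the very variable I am testing. Subtracting the first reading has the same flaw.

I don't know whether heart matrix behaves this way, as the evidence comes from meniscus. So I need heart ECM alone at every dose, with and without HRP, beside matched silk and blend wells. I'll read every two minutes.

For each dose, I'll find when the mean trace of ECM with HRP is lowest. From that tmin onward, E(t) = F(t) − F(tmin). I'll tabulate D = F(0) − F(tmin) separately. If nothing falls, plain subtraction stands.

Silk and blends get F(t) − F(0). Then I'll draw each blend beside silk plus E(t), remembering that mixing may change how either behaves.

Finally, I'll add each D to its blend's plateau as a rough test. If the winning dose changes, I can't name a winner.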